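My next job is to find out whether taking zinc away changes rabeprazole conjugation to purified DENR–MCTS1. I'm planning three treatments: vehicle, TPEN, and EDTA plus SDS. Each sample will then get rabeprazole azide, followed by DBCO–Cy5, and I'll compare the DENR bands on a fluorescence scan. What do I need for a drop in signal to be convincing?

Above all, I need a clear vehicle band, and probe alone gives a dim, blurry one. I'll add 1 mM N-ethylmaleimide (NEM) with the 2 µM probe, allow 10 minutes at room temperature, click with 1 µM dye for 2 hours and run a non-reducing gel. Going by images rather than measurements, NEM strengthens DENR and reduces the MCTS1 signal.

I expect TPEN to lower labelling and EDTA plus SDS to abolish it. SDS also unfolds the protein, so that lane can't isolate zinc's role.

Why would a cysteine blocker help a cysteine probe? Zinc-bound cysteines mostly escape NEM while still catching the probe. The free thiols get capped, which probably stops them from carrying off the label by disulfide exchange. Capping also stops them from reacting with the dye.

I can't yet say that this beats adding NEM the moment labelling ends, the order I'd use in cells. I'll try both on vehicle samples with dye-only controls. Unless simultaneous addition is stronger and cleaner, the whole chelator series gets the immediate quench.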